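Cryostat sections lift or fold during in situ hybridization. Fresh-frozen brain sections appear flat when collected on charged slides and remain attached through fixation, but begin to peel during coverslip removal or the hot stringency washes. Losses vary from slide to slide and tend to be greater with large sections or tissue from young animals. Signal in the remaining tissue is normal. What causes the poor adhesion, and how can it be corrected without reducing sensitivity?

The likeliest cause is incomplete bonding and drying at collection. Trapped moisture or air leaves weak patches that lift under heat, especially in large sections and watery young tissue. Poor slides, underfixation and coverslip drag come next.

- Thaw-mount sections of 12 to 16 µm completely, and dry for 30 to 60 minutes under moving room-temperature air. Store at −80°C with desiccant, and let boxes warm before opening to prevent condensation.
- Use fresh Superfrost Plus or equivalent slides, because adhesion declines with age and humidity.
- Fix in fresh 4% paraformaldehyde for 15 to 20 minutes. Reduce or omit proteinase K, which fresh-frozen sections rarely need.
- Keep the hybridization chamber humid, let coverslips float off in warm 4× or 5× SSC, and wash with minimal agitation.

To find the weak step, run spare sections through a mock hybridization, comparing old and new slides with usual and longer drying. Intact sheets lifting suggest poor bonding, fraying suggests underfixation or overdigestion, and folds in one direction suggest coverslip drag.

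If losses persist, try Superfrost Plus Gold or freshly silanized slides. As a last resort, wash about 5°C cooler with less salt to preserve stringency. Better drying and handling should not cost sensitivity, but check any fixation, protease or wash changes on adjacent sections with a familiar probe.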